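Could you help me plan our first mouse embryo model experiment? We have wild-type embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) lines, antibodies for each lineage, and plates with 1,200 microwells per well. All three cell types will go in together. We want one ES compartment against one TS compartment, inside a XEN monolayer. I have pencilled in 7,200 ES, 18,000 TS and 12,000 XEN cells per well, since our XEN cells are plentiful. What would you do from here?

The most important change is to halve the XEN input. You have planned ten per microwell, which may be enough to wrap the ES cluster before TS can attach. About five leave part of it exposed, and they can spread over both compartments afterwards. Cells largely stop sorting within a day, so an early mistake tends to stay.

1. Rank the adhesions in your lines. Make XEN–ES, ES–TS and XEN–TS doublets, and compare contact angles after an hour. Larger angles suggest stronger adhesion. Measure many pairs, because XEN–ES binding varies widely.

2. Look for competition. XEN–ES is normally stronger than the ES–TS contact you need. If that holds, XEN must be too scarce to cover ES during sorting. A different ranking means working out the dose afresh.

3. Keep 7,200 ES and 18,000 TS cells per well, which gives six and fifteen per microwell. Test 3,600, 6,000, 8,400 and 12,000 XEN cells, giving three, five, seven and ten.

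4. Stain parallel wells for all three lineages on days 1 and 3. On day 1, a patch of XEN confined to ES is expected. Fully enclosed ES is the warning sign.

5. Record whether ES directly touches TS, and whether XEN surrounds both or only ES. Choose a dose that retains the contact and covers both by day 3.

6. Count split ES or TS compartments separately, as these are linked to variable cadherin expression. Overexpressing E-cadherin in ES and P-cadherin in TS can help, but cadherin overexpression in XEN can cause missorting.

Even at a good dose, expect only about one wild-type structure in seven to be correct. Five and ten are rough guides based on thin evidence, and other labs have had mixed results, so check the trend in independent platings. Titrate again if you change ES number or cell size, stagger the additions, or switch to induced endoderm.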